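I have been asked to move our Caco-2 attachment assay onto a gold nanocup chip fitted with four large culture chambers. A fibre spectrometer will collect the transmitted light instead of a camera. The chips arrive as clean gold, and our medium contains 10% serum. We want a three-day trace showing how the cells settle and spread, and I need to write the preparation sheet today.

Changing the detector leaves the sensing depth shallow, so weak adhesion on serum-covered gold will still cost me signal. I'll apply 100 µg/mL polyethyleneimine for two hours at 37°C, wash twice with sterile water, and take my baseline in warm medium. Its positive charge should spread Caco-2 better than collagen IV or poly-L-lysine would. Light seeding reads sparsely, so my starting count is 20,000 × (chamber area ÷ area of a 96-format well). Experience elsewhere is mixed, so I'll first check this against an uncoated chamber and vary both dose and density.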